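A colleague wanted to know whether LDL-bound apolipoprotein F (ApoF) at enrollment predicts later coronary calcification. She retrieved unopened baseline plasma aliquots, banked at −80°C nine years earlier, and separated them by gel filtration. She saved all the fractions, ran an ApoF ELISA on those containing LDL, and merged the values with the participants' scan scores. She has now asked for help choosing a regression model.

The predictor needs rebuilding before any model is fitted. Even in unopened aliquots, years of freezing shift most LDL-bound ApoF into a peak around 96 kDa, so her values could conceal a real association.

She should extend the ELISA through the saved fractions until past albumin, locating 96 kDa with size standards. Her predictor is **the ApoF amount in the LDL peak plus that in the 96 kDa peak**, divided by the plasma volume injected. The apparently stable 470 kDa HDL-associated pool stays out. Exact recovery in individuals is unproven, so the regression should be presented as exploratory.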